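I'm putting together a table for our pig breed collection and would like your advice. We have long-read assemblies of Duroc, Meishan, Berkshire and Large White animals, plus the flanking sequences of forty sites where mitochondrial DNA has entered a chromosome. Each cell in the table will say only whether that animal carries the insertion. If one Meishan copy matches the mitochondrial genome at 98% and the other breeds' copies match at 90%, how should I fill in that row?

Mark all four as present. A gap like that matters when you calculate ages, because certain pig insertions show about 2% divergence from mitochondrial DNA in some assemblies and about 10% in most, making the same event look roughly five times younger. Your table records only presence, and the insertion occupies that site whichever sequence is right. You need no identity comparison or raw-read check. Locate each site by its flanks, score joined flanks as absent and assembly gaps as unknown, and complete the table.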